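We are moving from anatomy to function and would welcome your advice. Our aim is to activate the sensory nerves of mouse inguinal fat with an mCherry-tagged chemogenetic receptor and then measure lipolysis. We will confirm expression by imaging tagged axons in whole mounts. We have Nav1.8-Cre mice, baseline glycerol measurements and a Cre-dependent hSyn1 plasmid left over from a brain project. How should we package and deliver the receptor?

Replace hSyn1 with EF1α before packaging, and let Cre supply the selectivity. With systemic AAV9, hSyn1 can leave this depot's CGRP-positive and tyrosine hydroxylase (TH)-positive axons unlabelled despite widespread endogenous synapsin. Staining for the reporter does not recover them. If that happened with your receptor, unchanged lipolysis could simply mean that the nerves never expressed it. CAG reaches these fibres too, but is more active in non-neuronal cells.

Package the Cre-dependent EF1α construct in PHP.S and inject about 3e11 vector genomes into the depot to limit spread. Plan on partial coverage, conservatively around a third of the targeted axonal area. Inject Cre-negative littermates as well, and inspect adipocytes for leaky expression.

Reports from different groups conflict, and your route and cargo may behave differently, so run an expression pilot. At about four weeks, stain for mCherry, CGRP and TH, and calculate the tagged proportion of each class in bundles, along vessels and between adipocytes. Some sensory neurons express TH, so overlap with it need not indicate sympathetic expression. Begin stimulation experiments once sensory coverage is confirmed.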